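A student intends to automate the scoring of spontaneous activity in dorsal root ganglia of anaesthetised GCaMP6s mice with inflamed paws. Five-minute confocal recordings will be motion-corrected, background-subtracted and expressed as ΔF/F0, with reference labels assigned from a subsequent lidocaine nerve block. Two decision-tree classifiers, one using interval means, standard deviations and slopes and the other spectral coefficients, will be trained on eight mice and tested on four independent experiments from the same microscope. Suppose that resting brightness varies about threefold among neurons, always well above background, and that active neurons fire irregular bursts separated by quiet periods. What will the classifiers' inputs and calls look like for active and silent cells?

The threefold range in resting brightness is the detail to consider, because dividing by F0 removes absolute intensity and makes dim cells relatively noisier. That would be damaging if background subtraction left F0 close to zero, when small fluctuations could become large apparent events. Here every cell is well above background. If photon noise dominates, the dimmest cells will have roughly √3, or 1.7 times, the fractional noise of the brightest, while GCaMP6s bursts will generally stand well clear of either. Division also scales a cell's signal and noise equally, leaving its signal-to-noise ratio unchanged. The brightness information lost mostly reflects indicator expression and depth, so normalisation should cost little.

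Silent cells will give nearly flat, noisy traces around zero, with low interval means, small standard deviations, negligible slopes and weak, fairly flat spectra. Active cells will show rapid rises and decays over seconds, separated by stretches of baseline. Intervals containing bursts will have higher means and standard deviations, with positive or negative slopes. Their spectra will show broad low-frequency power without a sharp peak, because the bursts are irregular. Quiet intervals will resemble silent cells, but intervals drawn from across the five minutes will capture the bursts.

Both classifiers should therefore call clearly bursting cells active and flat cells silent across the brightness range, largely agreeing with the lidocaine labels in the four test experiments. Errors should mostly involve cells with very weak or rare events.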